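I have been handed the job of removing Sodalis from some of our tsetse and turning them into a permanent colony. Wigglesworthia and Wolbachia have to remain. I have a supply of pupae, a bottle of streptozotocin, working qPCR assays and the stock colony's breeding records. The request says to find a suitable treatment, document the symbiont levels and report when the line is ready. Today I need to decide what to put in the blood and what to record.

My first instinct is to use the strongest dose that leaves Wigglesworthia alone, since females need it to reproduce. But that protects against only one cause of sterility. Streptozotocin at 2.5–20 µg/ml shrinks the ovaries and shuts down deposition after cycle one while Wigglesworthia stays normal. The drug probably injures the fly itself. I could have excellent qPCR results and no more than one pupa per mother.

What I need is clean offspring from mothers that keep breeding, and a steady 0.5 µg/ml can provide that. My plan follows from this.

1. I will include that concentration in all meals from emergence, about 48 hours apart, and keep an untreated group alongside. I do not need injections.
2. I will mate the females when they are three to four days old and carry on dosing through their pregnancies.
3. I will compare the groups' larvae per surviving female, cycle by cycle. The second cycle is the earliest that can reassure me. If larvae stop coming, I will dissect ovaries and assay Wigglesworthia to help tell drug damage from symbiont loss.
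4. I will label pupae by cycle and throw none away, especially the earliest, which might be all I get.
5. I will look for Sodalis in offspring using both exochitinase qPCR and microaerophilic culture, with untreated flies to show that the tests work. I will express each other symbiont as genome copies per host genome and compare with controls of equal age.
6. I will cross cleared offspring with one another on drug-free blood. Once their progeny test clear, I can report the line ready and begin fortnightly checks.

Support for this dose is narrow, covering one G. morsitans morsitans colony on defibrinated horse blood. If our species or blood differs, I will first try a few nearby concentrations, take the lowest that clears offspring without reducing fecundity, and let its yield set my cage numbers.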